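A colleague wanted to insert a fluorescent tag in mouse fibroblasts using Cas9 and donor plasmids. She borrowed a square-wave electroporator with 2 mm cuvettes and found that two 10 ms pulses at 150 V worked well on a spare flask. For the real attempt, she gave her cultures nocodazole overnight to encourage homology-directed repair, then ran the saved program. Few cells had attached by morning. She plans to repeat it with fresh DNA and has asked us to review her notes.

Sparse plates like these arise when a program chosen on untreated fibroblasts meets cells made fragile by overnight nocodazole. Her field, voltage divided by gap, was 750 V/cm, which can kill most arrested cells. She should arrest for 15 hours and start near 125 V. Better still, she could skip pretreatment, which adds little knock-in, and pulse normally with 70 µg/ml nocodazole in the cuvette, possibly gaining severalfold. Support comes from one reporter line and labs disagree, so she should check survival against unpulsed cells and knock-in against a DMSO control.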